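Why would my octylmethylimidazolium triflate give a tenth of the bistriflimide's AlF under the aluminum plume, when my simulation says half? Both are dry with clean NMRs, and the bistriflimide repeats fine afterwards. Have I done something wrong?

Probably not. A tenth is about what I'd expect from triflate. Your simulation presumably counts exposed fluorine, which needn't be proportional to AlF yield. I'd consider these in order:

1. Most likely it's the anion. Triflate gives much less AlF per exposed fluorine than bistriflimide, despite their similar CF₃ groups. Competing reactions or loss of AlF are probably responsible, though the mechanism is unsettled. Compare a short-chain triflate and bistriflimide at the same high fluence, where the shortfall should recur, and calibrate each anion separately.
2. The octyl chains may shield triflate more than you've calculated. Recount only fluorine reachable by an aluminum-sized probe along the plume direction, and check that the slab has equilibrated.
3. A surface contaminant such as silicone grease could be invisible to NMR. Try an independent batch on a cleaned wheel, or look for silicon by XPS.

The recount costs no rig time, but don't expect it to close the gap. If a second batch also gives a tenth, report it as a real result and plan future runs from that measured ratio.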